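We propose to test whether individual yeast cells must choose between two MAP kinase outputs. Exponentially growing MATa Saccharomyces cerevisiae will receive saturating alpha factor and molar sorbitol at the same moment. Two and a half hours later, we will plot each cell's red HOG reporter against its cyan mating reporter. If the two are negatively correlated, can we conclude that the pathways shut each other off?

A fluorescence plot includes dead cells unless something removes them, and death can itself produce red signal. Let d be the dead fraction, and let ΔR and ΔC be the dead-minus-living differences in mean red and cyan. Pooling the groups gives:

Total covariance = (1 − d) × living covariance + d × dead covariance + d(1 − d) × ΔR × ΔC.

If dead cells are redder and less cyan, the last term is negative without any mutual inhibition. A negative correlation therefore cannot establish the claim.

That term is weighted by d(1 − d). Adding 1 M sorbitol with 10 µM alpha factor kills about a third of cells within two hours, making the weight roughly 0.2. Using 0.75 M KCl instead brings it to roughly 0.05. These recipes differ in chemistry and osmotic strength, and why survival differs is unresolved.

Adopt the KCl recipe, and score death with 0.01% (w/v) methylene blue before treatment, at two hours and at the endpoint. Image identically treated, unstained, reporter-free cells to expose false red signal. Exclude dead cells by staining, never by low cyan, and calculate the correlation among the living.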